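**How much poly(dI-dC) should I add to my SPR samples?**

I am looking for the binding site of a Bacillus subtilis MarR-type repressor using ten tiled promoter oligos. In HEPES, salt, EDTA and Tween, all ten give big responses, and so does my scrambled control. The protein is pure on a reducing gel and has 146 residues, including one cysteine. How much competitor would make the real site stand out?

**Best answer**

Add none yet. Your buffer lacks reductant, and that single cysteine may be tying dimers together through disulfides, which your reducing gel would conceal. Because SPR detects mass, such multimers could swamp the operator signal.

Pre-reduce the protein, then repeat the identical experiment with fresh 1 mM DTT in both running and dilution buffers. If binding narrows to a few oligos, oxidation was probably responsible, and DTT belongs in your subsequent screens. Evidence across the family is thin, so let this comparison decide. Turn to competitor, salt or dilution only afterward.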